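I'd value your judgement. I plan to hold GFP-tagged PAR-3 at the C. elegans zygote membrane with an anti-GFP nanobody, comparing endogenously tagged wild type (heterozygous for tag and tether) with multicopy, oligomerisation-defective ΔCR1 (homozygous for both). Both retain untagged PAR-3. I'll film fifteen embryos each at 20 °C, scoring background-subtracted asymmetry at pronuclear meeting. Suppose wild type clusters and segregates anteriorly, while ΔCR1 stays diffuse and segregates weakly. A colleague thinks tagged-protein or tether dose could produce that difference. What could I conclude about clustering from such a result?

Let's go through what each component does besides its intended job. The nanobody binds one GFP, so it should not crosslink PAR-3 itself, and GFP's weak self-association is shared by both constructs. The anchor adds its own mobility, but an oligomer holding several anchors will diffuse and detach more slowly, which is part of how clustering could work. Untagged PAR-3 can join wild-type clusters and supports polarity in both strains. Temperature and mounting are shared.

Now we come to dose. Could extra ΔCR1 saturate the tether? The surplus would mostly stay cytoplasmic, where background subtraction largely removes it, and flow would still carry the bound molecules. Doubling their number does not by itself change their fractional enrichment. To explain the result, dose would have to overwhelm a limited anterior retention mechanism or substantially change mobility. That is possible, but higher membrane concentration should favour clustering, so diffuse protein in the presumably higher-dose strain points towards the deletion.

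We should also ask what the tethered protein brings along. ΔCR1 can still bind PAR-6 and PKC-3, so a large excess might redistribute them and weaken cortical flow. Flow would have to fall substantially to account for weak segregation. With untagged PAR-3 present, I would not expect that as the default, and we can look for it in the same movies through granule movement and pseudocleavage.

We could therefore reasonably conclude that membrane attachment alone is insufficient for efficient segregation, and that CR1-dependent clustering promotes it, provided ΔCR1 is visibly on the membrane and flows look normal. Dose could alter the size of the difference but is unlikely to create the whole pattern. Comparing embryos with overlapping membrane intensities would address your colleague's point directly. We could not claim that clustering is absolutely required, or distinguish slower diffusion from longer membrane residence or stronger cortical coupling.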